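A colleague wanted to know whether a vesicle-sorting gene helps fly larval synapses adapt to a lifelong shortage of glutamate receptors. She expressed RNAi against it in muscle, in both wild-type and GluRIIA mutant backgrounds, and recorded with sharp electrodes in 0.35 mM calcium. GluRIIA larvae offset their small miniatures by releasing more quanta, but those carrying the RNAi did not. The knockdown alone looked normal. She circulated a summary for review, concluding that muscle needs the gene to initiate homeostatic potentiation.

This summary could assign an induction defect to synapses whose induction is intact. Potentiation can be completely hidden in low calcium yet appear at physiological calcium, even when the knockdown is confined to muscle and leaves baseline transmission normal. A chronic challenge is as vulnerable to this as an acute one.

Her priority is to record all four genotypes at 1.5 mM calcium, with magnesium unchanged. She should use two-electrode voltage clamp, because large potentials sum nonlinearly. Dividing mean evoked current by mean miniature current gives quantal content, which she should compare between each GluRIIA group and its counterpart with normal receptors.

If compensation appears, expression is implicated, since induction took place in the living larva and only the recording bath changed. She can confirm this by treating the knockdown alone with philanthotoxin at 0.3 mM, switching to 1.5 mM and recording immediately alongside untreated preparations.

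If the knockdown fails at both concentrations while controls compensate, the gene is required at both, at an unidentified stage. For now, she has shown failure only at 0.35 mM.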